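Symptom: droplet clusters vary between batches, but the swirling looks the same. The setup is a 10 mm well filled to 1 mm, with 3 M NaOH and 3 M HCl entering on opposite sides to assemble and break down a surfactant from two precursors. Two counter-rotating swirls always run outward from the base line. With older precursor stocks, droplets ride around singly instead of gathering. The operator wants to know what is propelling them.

Likely cause: the feeds drive the swirls, while the surfactant drives gathering. Outward flow is poor evidence that the chemistry works, since such concentrated solutions can circulate the well unaided.

Main check: leave both pumps and the fill height as they are. Run fresh stocks complete, then without the first precursor, then without the second. For each run, average the tracer velocity field over two minutes and separately note where droplets assemble and scatter. If swirls remain in both incomplete mixtures while clusters vanish, only clustering requires the product, and the old stocks should be replaced. Faster swirls in the complete mixture may indicate some surfactant contribution.

Further checks: exchange the lines to confirm that the pattern moves with the solutions. Do not rely on a water blank, which removes density differences along with the reaction.

Buoyancy is a plausible driver but remains unproven, as neutralisation heat, salt gradients and any emulsifier are still present. Bring the bath and both feeds to one density using an additive with little surface activity, allowing for any viscosity change. Buoyant swirls should fade.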